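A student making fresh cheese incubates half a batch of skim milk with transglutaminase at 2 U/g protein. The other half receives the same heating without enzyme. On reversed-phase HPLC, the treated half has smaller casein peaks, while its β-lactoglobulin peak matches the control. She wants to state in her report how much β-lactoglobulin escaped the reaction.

Question 1. Can she write that all of it escaped?

No. Cross-linked products probably elute at the same position, so they could replace the signal of lost monomer.

Question 2. Would a larger peak be more reassuring?

No. The enzyme creates no β-lactoglobulin, so growth beyond repeatability reveals interference.

Question 3. What should she do next?

She should separate both halves, ideally with additional doses, by non-reducing SDS-PAGE. A monomer band that weakens with dose indicates modification, and calibrated densitometry measures the loss. Until then, her report must call preservation unconfirmed.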